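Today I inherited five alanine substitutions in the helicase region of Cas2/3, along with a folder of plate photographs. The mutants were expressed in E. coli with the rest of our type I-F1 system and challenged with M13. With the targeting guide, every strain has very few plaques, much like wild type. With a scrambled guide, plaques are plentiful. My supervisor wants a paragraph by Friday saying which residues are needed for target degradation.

It is tempting to write that all five are dispensable. But would these plates look different if Cas2/3 were missing altogether? Possibly not, since Cascade from this subtype can block M13 unaided. The scrambled guide only shows that recognition matters. For now I can write that plaques were reduced and degradation is untested.

The strain I am missing has Cascade and the targeting guide but no Cas2/3. If it resists M13 equally well, I cannot even claim residual activity for the mutants.

That strain also anchors the experiment I actually need. I will transform it, wild type and each mutant with either a multicopy target plasmid, carrying the PAM and a perfect protospacer, or a non-target version. I will plate dilutions under induction and full selection, with three independent repeats.

Interference is the non-target yield per microgram over the target yield. I must not treat a ratio above one as success, because Cascade gets partway there by itself. A mutant level with Cascade alone has no detectable contribution, assuming wild type stands clearly above both. Purified proteins can then confirm any defect.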